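A microscopist who sees a mutant lamin neatly outlining the nucleus would assume that it has joined the meshwork there. However, many lamins also carry a lipid anchor, which can put them at the rim even when they assemble poorly. An endpoint reachable in two ways cannot vouch for either one.

**Exercise**

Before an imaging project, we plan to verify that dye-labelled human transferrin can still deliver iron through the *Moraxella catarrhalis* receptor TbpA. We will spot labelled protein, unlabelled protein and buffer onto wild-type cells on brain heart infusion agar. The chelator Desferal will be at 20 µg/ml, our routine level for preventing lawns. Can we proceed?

**Solution**

We are altering one interaction but observing only its eventual result, so an alternative route could cover for the damage. Receptor binding corresponds to lamin assembly, and receptor-independent feeding, probably on liberated iron, corresponds to the anchor. Transferrin that TbpA no longer recognises could still produce a patch and be approved.

The plan needs calibrating first. Absence of a lawn does not tie growth to the receptor, since TbpA-null cells grow fully on ordinary transferrin at this level. Plate the null and wild type across 10–50 µg/ml with each preparation, because labelling might change iron retention. Compare the preparations at two or more concentrations where the null fails on both and wild type grows strongly on unlabelled protein, probably within 30–50 µg/ml.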